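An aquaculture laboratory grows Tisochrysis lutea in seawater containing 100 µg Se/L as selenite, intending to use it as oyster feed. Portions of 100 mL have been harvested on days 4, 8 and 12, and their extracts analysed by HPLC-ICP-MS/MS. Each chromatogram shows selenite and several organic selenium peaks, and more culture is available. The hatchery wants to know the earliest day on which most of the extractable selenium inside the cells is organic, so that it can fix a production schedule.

Most analysts would rinse with isotonic saline and divide organic selenium by the sum of all species. However, saline can leave selenite bound to cell surfaces. This enters the extract, lowers the organic share and could needlessly delay the harvest. Put phosphate in every wash, where it probably competes for the binding sites.

Chill 0.6 M NaCl containing 2.4 mM NaHCO₃ and 25 mM sodium phosphate, pH 7.5, omitting calcium and magnesium to prevent precipitation. Since filters can retain selenite, centrifuge fresh samples at 5,700 × g for 20 minutes. Resuspend in the wash, spin at 3,800 × g for 10 minutes and discard the liquid. Complete three washes, working at 4 °C throughout, then freeze in liquid nitrogen.

Few species have been tested, so first compare one, two and three washes, with and without phosphate, on a pooled culture. Judge from the cell extracts, where selenite per cell should level off while organic peaks hold steady. Only then calculate the shares and choose the day, treating remaining selenite as putative and wash-resistant.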